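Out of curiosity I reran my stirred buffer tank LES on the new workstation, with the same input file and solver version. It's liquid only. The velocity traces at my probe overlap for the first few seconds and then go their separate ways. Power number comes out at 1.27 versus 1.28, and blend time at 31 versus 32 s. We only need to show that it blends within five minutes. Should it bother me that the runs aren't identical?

No, that's expected. Different hardware does the arithmetic in a slightly different order, and turbulence amplifies the rounding differences until the traces separate. The early overlap is just what you'd see with an identical setup.

What should repeat in an LES is the statistics, and yours do:

- The power numbers differ by less than 1%, which is ordinary for a finite averaging window.
- The blend times differ by about 3%, and simply releasing the tracer a moment later could change them by more.

With blending at about 32 s against a 300 s limit, you have a ninefold margin and no need for more runs. Report both values, note the hardware and solver version, and call it done.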